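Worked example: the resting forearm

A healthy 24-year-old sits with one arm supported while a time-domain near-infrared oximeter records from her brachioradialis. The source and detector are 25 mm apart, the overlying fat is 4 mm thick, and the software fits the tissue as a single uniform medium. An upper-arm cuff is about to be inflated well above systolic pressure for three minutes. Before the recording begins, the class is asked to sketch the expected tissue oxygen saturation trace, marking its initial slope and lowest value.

Begin by choosing reference values for a similar instrument, probe spacing and muscle. Here they are a baseline near 70% and a first-minute decline of about 4 percentage points per minute, commonly 3 to 5. If that decline persists, the lowest value follows directly:

Minimum = baseline − rate × duration = 70 − 4 × 3 = 58%.

After release, draw a rise of about 1 point per second and an overshoot.

The choice of reference dominates the answer. A clinical continuous-wave oximeter can start at a similar baseline yet fall two to three times as fast, and borrowing its slope would put the minimum below 40%. Calculating from muscle oxygen consumption can mislead just as much, since the display reflects a particular tissue volume and algorithm. Nor does the depth sensitivity of time-domain detection guarantee a steeper trace, as a uniform fit still includes skin and fat.

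These values rest on limited evidence and do not show which instrument is more accurate. Check them against first-minute slopes from your own equipment.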